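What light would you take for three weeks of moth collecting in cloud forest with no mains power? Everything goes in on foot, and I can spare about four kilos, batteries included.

I'd take a LepiLED Mini, or a similar mostly ultraviolet LED lamp drawing about 8 W, and run it from USB power banks inside a white gauze tower. It is tough, efficient and attracts a good range of moths. Mercury vapour needs far more power than you can carry.

Allow about 350 g for the lamp and leads, 600 g for the tower or a thin sheet, and 2.75 kg for five banks of just under 100 Wh each. That leaves 300 g for dry bags, a rain cover, UV-blocking glasses and a tiny spare UV lamp. You should get roughly 400 usable watt hours, or 50 hours of light, enough for three hours from dusk on about 16 nights. If you fly, the banks must go in the cabin, and some airlines allow only two, so you may need to buy locally.

With a base camp in a clearing, you could swap two banks for a folding 30 W solar panel, but I wouldn't rely on one under canopy or persistent cloud. For longer sessions, choose a 4 W lamp, which gives a smaller hourly catch but a better chance of late fliers such as many saturniids. An actinic tube also works if you already own one, though it is more fragile.

Hang the light at chest height on a ridge or trail edge, sheltered from wind. Spend your power on mild, dark, misty or drizzly nights, and pack up early on cold, clear, moonlit ones. Centre the trip on the new moon if you can.

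Before leaving, run the lamp from each bank until it stops, to check both compatibility and real running time. In the field, keep the banks bagged with silica gel, put a drip loop in the lead and carry a spare cable, because wet connectors are the likeliest failure.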